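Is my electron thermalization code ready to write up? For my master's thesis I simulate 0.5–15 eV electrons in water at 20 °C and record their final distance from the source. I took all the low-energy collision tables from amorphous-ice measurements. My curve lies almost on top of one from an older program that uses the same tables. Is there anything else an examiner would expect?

Yes, because both programs share a weakness. Ice elastic cross sections underdeflect electrons in liquid, even with correct isotropic handling, so expect overlong distances at your energies. A correction factor won't work throughout.

Switch to liquid-based elastic mean free paths (σ_el = 1/(nλ_el), n = 33.4 nm⁻³) and sample the angular distributions supplied with them. Show your examiner two experimental comparisons: photoinjection below 2.5 eV, and radiolysis at 8–14 eV (roughly 7–8 nm RMS). Success varies between groups, so see whether the switch actually improves both.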